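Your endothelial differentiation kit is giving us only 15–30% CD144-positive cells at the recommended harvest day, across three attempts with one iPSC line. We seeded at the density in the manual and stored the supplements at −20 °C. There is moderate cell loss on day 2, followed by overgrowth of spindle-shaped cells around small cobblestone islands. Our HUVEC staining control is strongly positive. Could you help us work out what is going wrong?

The most likely problem is that the effective starting density or early induction strength does not suit your line. Cobblestone islands suggest that endothelial specification is working in some cells, while the rest become mesenchymal cells and outgrow them. Some day 2 loss is common, but it can leave the culture too sparse.

These are the causes we would check, in order:

- Density may be off for this line. Try 0.5, 1, 1.5 and 2 times the recommended number, with 10 µM Y-27632 for the first 24 hours after seeding. Photograph the wells at induction and on day 2.
- Mesoderm induction may be too strong or too weak. If that supplement is separate, compare 0.75, 1 and 1.25 times the standard amount. With a CHIR99021 step you control, use increments of 1 to 2 µM. Heavy death favors going lower.
- The starting cells may be poorly prepared. Use cultures at least two passages from thaw, 70 to 80% confluent, mycoplasma negative and grown in the medium the manual specifies.
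- The endothelial supplement may have lost activity. Check your storage temperature against each label, avoid repeated thawing, and use freshly prepared medium.

For the next attempt, cross the densities with the induction strengths on one plate, and include a line known to differentiate well if you can. Stain spare wells for Brachyury at the end of mesoderm induction. Weak staining points to the starting cells or induction, whereas widespread staining points to the endothelial stage. Also harvest a well one or two days early, since a higher percentage then would implicate overgrowth.

Your HUVEC result validates the antibody, but only validates the harvest if both samples were dissociated identically. Trypsin can cleave CD144, so use brief Accutase treatment and include CD31.

To rescue a current batch, enrich with CD144 or CD31 beads and replate on fibronectin in endothelial medium. If a control line also fails, send us the lot numbers, images and flow plots so we can investigate the kit.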